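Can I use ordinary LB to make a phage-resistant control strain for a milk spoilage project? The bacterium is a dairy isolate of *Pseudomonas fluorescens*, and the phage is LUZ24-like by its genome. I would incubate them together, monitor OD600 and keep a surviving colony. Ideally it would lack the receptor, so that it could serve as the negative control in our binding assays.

The LUZ24-like genome is what stands out. Some such phages kill *P. aeruginosa* PAO1 too weakly in LB to select mutants, whereas in acetate minimal medium they clear it and select cells lacking the Psl receptor. Labs' results disagree, and this isn't established for your species, so check it. Follow OD600 in both media at your usual temperature, with and without phage, looking for clearing while controls grow. Verify any eventual mutant by adsorption and complementation. Start with LB if it clears, and select in acetate if only that does.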